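A mouse lies still, breathing evenly, and its pressure-sensing cage logs sleep. Under a sedating antihistamine, such cages overstate sleep especially badly, probably because quiet wakefulness passes for the real thing. When a score responds to something besides its target, whatever has plenty of that extra ingredient gets undeserved credit.

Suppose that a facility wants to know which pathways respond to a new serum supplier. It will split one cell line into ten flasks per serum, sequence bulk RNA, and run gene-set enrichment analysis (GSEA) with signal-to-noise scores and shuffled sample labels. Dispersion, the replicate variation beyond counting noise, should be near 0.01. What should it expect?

This score also has a second ingredient, since it divides change by noise, and such ratios favour whatever is measured precisely. With flasks this alike, counting noise matters, so abundance can raise a gene's score much as stillness raises apparent sleep. A few abundant, changed genes can carry a whole set, and shuffling erases their extreme scores from the chance baseline. Expect some falsely enriched pathways, even with ten replicates.

Before choosing the permutation type, estimate dispersions with edgeR and plot scores against mean count in bins of 1,000 genes. If the spread widens steadily, use preranked GSEA with gene-set permutation and the unweighted statistic. Correlated genes can inflate that test's significance, so cross-check with camera, which allows for them.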